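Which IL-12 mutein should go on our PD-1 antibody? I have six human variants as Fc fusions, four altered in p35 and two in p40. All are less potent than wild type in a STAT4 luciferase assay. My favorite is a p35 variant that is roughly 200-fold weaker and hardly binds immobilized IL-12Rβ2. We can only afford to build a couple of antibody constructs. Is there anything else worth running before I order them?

Run a flow binding assay on intact cells. Your favorite has an untouched p40, so it may still dock through IL-12Rβ1. In that case it is already tethered, and anchoring it to PD-1 will probably recover little of that 200-fold loss. Neither of your assays reveals this.

Put all six Fc proteins and wild type on cells expressing both receptor chains, from about 10 pM to 1 µM, making sure wild type plateaus. Detect with anti-Fc, subtract receptor-negative background, and verify on activated T cells. Keep the PD-1 antibody out of this screen, because it would dominate binding.

Choose a variant whose cell binding is mostly gone but which still activates STAT4 at high concentration. Your p40 variants are the better bets. Spend your two constructs on its PD-1 fusion and a matched irrelevant fusion, then divide the control EC50 by the targeted EC50. You want a large value on PD-1-positive reporters only.

This guidance rests on very few designs and an inferred mechanism, so let that ratio decide.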